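A protein chemist naturally assumes that trypsin cuts nearly everywhere it can, and tells the identification software to allow just two missed cuts. But a quick, hot digest can leave mostly longer pieces. They are real, they reach the instrument, and the software never scores them.

A maize breeder assumes that the mutation restoring pollen fertility will be in every fertile offspring. Yet new restorers arise at other genes, so that requirement can throw out the right answer. Both have let an expectation decide what gets examined.

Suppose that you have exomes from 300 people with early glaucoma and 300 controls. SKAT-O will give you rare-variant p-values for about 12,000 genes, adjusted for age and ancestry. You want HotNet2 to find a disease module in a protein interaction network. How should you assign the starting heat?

That choice decides what gets examined here, because HotNet2 in effect selects connected genes from those you've warmed. Expect every causal gene to be significant, and the thinly supported ones go the way of the long peptide and the nearly consistent mutation. Your module shrinks to its strongest members.

The breeder tolerates a few exceptions, and you need similarly limited tolerance. How much is something we know from simulations: lists of 50 or 100 can yield mostly false genes, and cutting at a bend in the local false discovery rate curve is erratic. Keep network genes with q < 0.5. Usually fewer than 20 pass, and then you take the top 20, significant or not. Give each −log p, and everything else zero.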